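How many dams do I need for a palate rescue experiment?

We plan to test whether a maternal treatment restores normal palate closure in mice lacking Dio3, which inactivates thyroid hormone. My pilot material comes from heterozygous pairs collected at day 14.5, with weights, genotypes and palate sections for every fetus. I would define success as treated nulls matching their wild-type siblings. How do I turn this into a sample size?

Change your definition of success before calculating anything. Dio3 also works in the uterus and placenta, and wild-type fetuses in these litters can themselves be small or have open palates. Nulls could match their siblings while both remain abnormal, and a treatment that helped everyone equally would appear to do nothing.

Repeat the pilot with simultaneous wild-type × wild-type matings, using colony breeders of similar age and parity. Score palates blind and never pool the two kinds of wild type. Estimate null minus wild-type sibling, then wild-type sibling minus offspring of wild-type parents. Their sum is the gap a complete rescue must close.

Decide what fraction of that gap you need to detect, and calculate numbers from the variance between litters, because treatment and cross both apply to whole dams. Include treated and vehicle dams in both crosses.

Also plot closure against weight and collect near term, since an open palate at day 14.5 may just be late. Evidence for this litter-wide effect comes from one background, so let your own pilot set its size.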